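Looking at a visual neuron's response to flashing bars, one might conclude that its inputs differ only in timing. They may also differ in the size or orientation of the area they watch. Every bar recruits several at once, so these features blur unless the inputs are recorded individually.

A person's rate of correcting aiming errors gets blurred too. While the task is unfamiliar, misses are large and lie on one side. Including them lowers the rate estimated for steady performance. The common difficulty is that a summary of dissimilar contributions may describe none of them well.

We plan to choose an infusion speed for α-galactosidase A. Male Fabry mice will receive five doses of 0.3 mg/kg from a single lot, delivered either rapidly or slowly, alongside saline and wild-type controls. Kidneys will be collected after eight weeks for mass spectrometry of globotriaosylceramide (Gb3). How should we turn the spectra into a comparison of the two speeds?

Many peaks must become an endpoint. If some ignore the intervention, including them draws any ratio between treatments toward one.

- The summed neural response and the complete session correspond to total Gb3.
- The individual input and the steady trials correspond to the responsive lipid class.
- The neighbouring inputs and unfamiliar trials correspond to lipid that persists under either speed.

A total could thus suggest that speed is irrelevant even if it matters.

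The analogies cannot say where to divide the peaks. In Fabry mouse kidney, the division is hydroxylation: enzyme lowers non-hydroxylated Gb3 and largely spares the mono- and di-hydroxylated forms. Fix a species list covering all three classes, from about C16 to C26, using pooled saline and treated extracts. Sum within classes for each mouse. Compare speeds on the non-hydroxylated sum, and report each hydroxylated class against saline to check that it stays level under both.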